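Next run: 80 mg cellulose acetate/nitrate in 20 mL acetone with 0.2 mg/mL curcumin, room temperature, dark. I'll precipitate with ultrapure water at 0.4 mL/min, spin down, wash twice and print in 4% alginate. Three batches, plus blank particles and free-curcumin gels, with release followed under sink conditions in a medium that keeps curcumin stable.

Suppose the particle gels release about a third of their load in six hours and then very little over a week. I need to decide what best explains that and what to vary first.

The shape of that curve is informative. Uniform spheres releasing a third of their load by diffusion in six hours would be nearly empty within a week, so a plateau suggests either two pools of curcumin or less curcumin than you think. Your medium and sink conditions make degradation and saturation unlikely, and the free-curcumin gels will show whether alginate holds it back.

The water does more than precipitate the polymer. Added slowly, it can bring the polymer out while the liquid is still rich enough in acetone to dissolve your 4 mg of curcumin. Some drug will then leave in the supernatant or deposit late on the particle surfaces, and the washes and any crosslinking bath can remove more. If load means the amount you added, losing two thirds is plausible and would make complete release look like a plateau. If it means the measured content of the printed gels, that concern disappears. Two water washes will not reliably remove surface deposits, because curcumin is so poorly water-soluble.

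The polymer also does more than carry the drug. Cellulose acetate/nitrate binds aromatic compounds well, and once the washes remove the plasticising acetone it becomes a glass that barely swells or erodes in water. That could easily immobilise buried curcumin for a week, whereas alginate is mostly water and is a much weaker barrier.

Assuming a measured load, the best explanation is a burst from surface and near-surface curcumin, with the remainder held in the glassy polymer. Confirm that by dissolving a spent gel with citrate or EDTA, extracting the particles in acetone and reading against your blanks. If about two thirds is there, vary particle formation first, starting with much faster water addition to make smaller particles, and recheck size and loading. Leave the alginate at 4%. If little remains, address the losses during preparation instead.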